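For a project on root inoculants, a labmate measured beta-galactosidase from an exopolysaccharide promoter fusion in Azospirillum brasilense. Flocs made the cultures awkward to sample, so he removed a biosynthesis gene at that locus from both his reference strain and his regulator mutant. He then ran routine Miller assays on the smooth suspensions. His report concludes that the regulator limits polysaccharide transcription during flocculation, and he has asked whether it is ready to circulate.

Most reviewers would first check the replicates and accept the comparison because both strains carry the same deletion. That assumes the two mutations act independently. Losing a biosynthetic enzyme can make a promoter respond to a regulator that scarcely affects it in matrix-producing cells, and more replicates would only measure that response more precisely.

Before circulating the report, he should add wild type and the regulator single mutant, each with the same fusion, and assay all four together in flocculation medium. He should homogenize complete cultures and compare duplicate aliquots. If flocs survive, he should lyse thoroughly and express every strain's activity per unit of lysate protein.

The revision should give a ratio and an absolute change for each background, with the interaction from a two-way ANOVA on log activity. Any statement about flocculation must rest on the pair that makes the polysaccharide. An effect seen solely in the smooth strains needs confirmation in fresh constructions and a background-dependent label. Such interactions are sparsely documented, so the pairs may agree, which would support his shortcut in this medium.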